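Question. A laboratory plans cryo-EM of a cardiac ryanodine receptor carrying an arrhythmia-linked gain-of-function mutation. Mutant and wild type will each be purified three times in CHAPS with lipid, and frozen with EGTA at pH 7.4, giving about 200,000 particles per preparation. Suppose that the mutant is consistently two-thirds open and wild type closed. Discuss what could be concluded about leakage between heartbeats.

Model answer. Sampling error is not a serious objection, given agreement across three large, independent datasets.

Every replicate, however, contains the same solubilising agent in large excess. Weak effects accumulate at such concentrations, and may show only in samples able to respond. Similarly, abundant albumin can inflate a protein's binding signal in flow cytometry, possibly by crowding, while non-binding controls remain at background.

Here CHAPS could be supplying a push to which only the mutant yields. In the skeletal receptor, this preparation can open most particles of a sensitized mutant that is closed in resting bilayers, probably through the detergent, without opening wild type. The same is plausible but unproven for this cardiac mutant, and would greatly exaggerate its leak.

The result therefore supports easier opening under these conditions, provided that grids and processing also match. It gives no open probability for the heart. The laboratory should compare both proteins in bilayers at rest and under mild stimulation, starting from the skeletal condition of 2 mM ATP and 40 nM free calcium. A mutant that barely opens at rest, but outstrips wild type when stimulated, should be reported as sensitized, with its open majority probably due to the preparation.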